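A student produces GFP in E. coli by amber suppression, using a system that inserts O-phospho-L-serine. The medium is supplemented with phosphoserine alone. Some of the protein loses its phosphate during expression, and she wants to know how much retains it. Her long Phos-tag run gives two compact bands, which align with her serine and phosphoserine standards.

Run length would be a concern if the protein carried the CH2 phosphonate analog, which can migrate far above both standards and become diffuse during long runs. Her system inserts ordinary phosphoserine, so the usual long run is right.

Phos-tag slows molecules that retain phosphate, while dephosphorylated molecules move ahead. Within the linear detection range, each band's intensity equals the amount of that form times a shared constant. The constant cancels in a ratio, giving phosphorylated fraction = upper / (upper + lower). She should subtract background and apply this to her existing gel.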